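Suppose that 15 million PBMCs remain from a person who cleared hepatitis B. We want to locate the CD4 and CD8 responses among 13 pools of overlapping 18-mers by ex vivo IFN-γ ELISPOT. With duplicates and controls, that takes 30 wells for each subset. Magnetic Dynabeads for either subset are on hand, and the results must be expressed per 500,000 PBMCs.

Select CD8 cells from the entire sample and plate them with their beads attached, saving everything unbound for the CD4 assay. This follows from what makes a spot.

A spot requires a responsive T cell and a cell displaying its peptide. T cells carry class I molecules, so CD8 cells can probably present to their neighbours. In practice, they roughly match CD4-depleted PBMCs without added presenting cells. CD4 cells need class II, found mainly on monocytes, B cells and dendritic cells. That may explain why capturing them costs around two-thirds of their spots, and it favours leaving them unbound.

Now let N be the starting count. Two separate depletions give each assay N/2 cells' worth of material, or 15 wells here. Keeping both sides of one separation gives each N/500,000 wells, or 30. At 0.1 ml per well, each fraction's volume must be N/(5 million) ml, or 3 ml.

Spots also depend on dose. CD8 recognition of 18-mers fades below roughly 3 µg/ml, so those wells need a final 3.3 µg/ml per peptide. For unknown reasons, that level can depress CD4 counts about threefold, so CD4 wells get 0.33 µg/ml.

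Accordingly, suspend the PBMCs at 6 million/ml in PBS plus 2% serum. Add washed anti-CD8 beads, five to ten per anticipated CD8 cell, and rock for 20 minutes at 4°C. Separate magnetically, clear the unbound portion a second time, and pellet it. Wash the bound portion twice. Resuspend, plate and dose as derived, then incubate for 24 hours. Each well directly gives spots per 500,000 starting PBMCs.

Support is limited, particularly for the CD4 losses and faint CD8 responses. Beforehand, use known responders for DMSO-matched titrations of both fractions and an equal-input comparison of bound CD8 cells with CD4-depleted PBMCs. Add a common viral CD8 epitope pool, which not everyone recognizes, and verify over 95% depletion by cytometry where possible.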